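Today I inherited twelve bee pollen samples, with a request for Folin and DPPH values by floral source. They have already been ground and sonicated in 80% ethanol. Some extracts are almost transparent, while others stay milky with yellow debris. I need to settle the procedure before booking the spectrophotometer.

My instinct is to spin everything clear, but that debris may still carry reactive compounds. I could end up penalising the milky samples and calling it a floral difference. Filtering the extracts would have the same weakness.

Instead I will swirl each one, pipette the suspension and let the reaction finish. The 0.22 μm nylon filter comes last, immediately before the cuvette. I will start tubes at intervals so all incubate equally, and filter my standards and blanks as well.

Folin worries me most, since early clearing might remove around a quarter of its response. DPPH may move only a few percent, but there I must watch for nylon taking up purple dye and imitating scavenging. Reading reacted standards filtered and unfiltered will show that. A filtered sample blank without reagent will cover the yellow pigment.

I cannot assume pollen behaves like cloudy juice, so I will run my clearest and milkiest extracts in both orders. Only a negligible gap would justify clearing the rest beforehand.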